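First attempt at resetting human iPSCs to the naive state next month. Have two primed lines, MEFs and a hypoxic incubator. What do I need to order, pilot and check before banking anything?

I'd use chemical resetting followed by PXGL maintenance, which needs no transgenes. Pilot both lines, since efficiency varies, and allow six to eight weeks.

- Order N2B27 components, PD0325901, XAV939, Gö6983, human LIF, valproate, Y-27632, Accutase and Geltrex. Get SUSD2, CD75 and CD24 antibodies for flow, plus KLF17 for staining.

- Check mycoplasma, identity and karyotype first, freeze primed backups and verify that the incubator holds 5% oxygen.

- Pilot two or three densities on inactivated MEFs, plating with 10 µM Y-27632. Give about three days of 1 µM PD0325901, 10 ng/ml LIF and 1 mM valproate in N2B27. Then drop valproate and add XAV939 and Gö6983, each at 2 µM. Feed daily, and expect considerable death and mixed morphology. If a line dies completely, reduce the valproate.

- Before banking, look for stable domed colonies that are positive for SUSD2, CD75 and KLF17 and low for CD24, against primed controls. Repeat the karyotype and mycoplasma tests.

If cultures remain mixed after a few passages, sort for SUSD2. If neither line resets, 5i/L/A is an alternative, though it carries more risk of aneuploidy. Bank early, and expect imprint loss with either method. Borrow an established naive line if you can, because it distinguishes bad medium from a reluctant line.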